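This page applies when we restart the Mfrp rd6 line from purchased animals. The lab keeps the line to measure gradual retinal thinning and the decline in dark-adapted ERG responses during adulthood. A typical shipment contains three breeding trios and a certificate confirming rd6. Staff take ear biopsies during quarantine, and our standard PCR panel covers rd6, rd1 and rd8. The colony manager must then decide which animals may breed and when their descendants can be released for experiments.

1. **Add Pde6b rd10 to the panel before any mating.** This is the most important step. Commercially sourced rd6 mice can harbor it, and because it lies in exon 13, our exon 7 test for rd1 passes them. Homozygotes lose their outer nuclear layer by six weeks and have no detectable scotopic ERG by ten, damage we would wrongly attribute to Mfrp.

2. **Sequence a separate exon 13 amplicon from each animal.** Inspect c.1678C>T in the Sanger trace, oriented to the coding strand. Record C as wild-type, superimposed C and T as carrier, and T as homozygous. Look at the peaks yourself, since an automatic base call can hide a carrier.

3. **Approve only rd6 homozygotes that are wild-type at the other three sites.** Carriers have attached retinas, but about one pup in four from two carriers is homozygous. Replace them, or breed them to noncarriers and retain clean rd6 homozygotes.

4. **Store founder DNA and test each later shipment.** Stored samples let us trace any allele discovered afterward.

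5. **Examine first litters by OCT at four and six weeks before release.** The outer nuclear layer should still be present. Detachment or marked thinning in some pups points to a second mutation, including ones we do not assay. Continue in subsequent generations, because carriers may not meet immediately.

6. **Send unexplained cases for whole-genome sequencing at about 30-fold coverage.** Include affected and unaffected relatives, since phenotype is an unreliable guide to the gene. Where an affected-by-unaffected mating gave both kinds of pup, apply a recessive filter (affected homozygous, unaffected heterozygous) and a dominant filter (affected heterozygous, unaffected wild-type). Rank coding variants first and verify them in additional mice.

Evidence for this contaminant comes from just one colony, and its frequency and origin are unknown. We screen because it adds only one amplicon per founder.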